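A bacterial sensor that responds poorly seems to need more of its activator, BjaR. Yet on a high-copy plasmid, surplus activator switches on the reporter without inducer, narrowing the gap between treated and untreated cultures.

Likewise, hepatitis B core mutants that normally gather in nuclei tend to resemble the cytoplasmic wild type when cells receive plenty of viral polymerase, possibly because it draws core into packaging complexes. In both cases, abundance blurs a real distinction.

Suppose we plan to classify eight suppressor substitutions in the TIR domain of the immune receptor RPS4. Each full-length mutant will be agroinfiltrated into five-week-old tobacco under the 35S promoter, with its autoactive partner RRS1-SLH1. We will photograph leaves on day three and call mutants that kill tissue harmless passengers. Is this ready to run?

Here too, a strongly expressed protein is used to judge differences. The receptor corresponds to the surplus component, and cell death to the blurred readout. Impaired alleles can still kill and be discarded, although whether abundance or the intact complex is responsible remains unresolved.

The remedy differs from simply supplying less, because the isolated domain exposes defects that the pair hides. Build every substitution into RPS4 residues 1–250 as well. Express this fragment alone, beside wild-type fragment and GFP controls, and score at three days. Immunoblot both formats before collapse. Reproducible loss of death in either, with normal accumulation, counts as impairment.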